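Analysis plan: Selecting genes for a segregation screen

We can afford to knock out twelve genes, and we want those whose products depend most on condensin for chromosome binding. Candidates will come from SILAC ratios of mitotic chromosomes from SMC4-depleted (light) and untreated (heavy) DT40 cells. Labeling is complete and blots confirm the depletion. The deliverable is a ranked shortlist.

The shortlist depends most on when the labels are combined, which will be after purification. Chromosomes short of condensin seem to break during isolation, even in a shared tube. Combining equal cell numbers could leave them underrepresented by about half, so unaffected proteins would qualify as hits. Rescaling to histones is unreliable, possibly because co-purifying background does not follow chromosome yield.

1. We will harvest at about 80% mitotic cells, isolate each condition separately, and pool about three preparations per condition.
2. We will assay DNA with PicoGreen before adding SDS and take volume m/c from each pool, where c is its concentration and m is a mass both can supply.
3. Once all core histone ratios in the mixture are confirmed near one, we will rank proteins by log2(R_protein/R_H4), with R as light/heavy. The other condensin subunits should fall selectively.

Small changes will count only if they recur in independent pools. Fragility is an inference, and we sample only surviving chromosomes, so we will image candidates in intact cells before ordering guides.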